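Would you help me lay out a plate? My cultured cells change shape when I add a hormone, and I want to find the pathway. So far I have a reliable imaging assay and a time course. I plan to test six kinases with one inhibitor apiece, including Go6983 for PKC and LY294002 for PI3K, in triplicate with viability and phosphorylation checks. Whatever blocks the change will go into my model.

Cover fewer kinases and test each in more ways. Your layout can count a single off-target as several pathways, and none of your checks would reveal it, because a compound can inhibit its kinase while stopping the response somewhere else. Go6983 and LY294002, for instance, are both reported to affect L-type calcium channels.

First, look up what else each compound hits at your dose and mark the overlaps. Give every inhibitor a chemically unrelated partner. For LY294002, use up to 1 µM wortmannin, renew it during the assay and follow phospho-Akt. If your cells have functional L-type channels, add separate nifedipine and diltiazem arms. Run dose ranges with and without hormone, watching for drugs that affect shape only well above the dose that inhibits the kinase. Include activators alone, such as PMA and, for a cAMP-coupled receptor, forskolin, to see what is sufficient.

Admit a kinase to the model when independent treatments agree. If an effective partner spares the response, regard the first hit as probably off-target. Keep any channel assignment provisional until knockdown and calcium measurements back it.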